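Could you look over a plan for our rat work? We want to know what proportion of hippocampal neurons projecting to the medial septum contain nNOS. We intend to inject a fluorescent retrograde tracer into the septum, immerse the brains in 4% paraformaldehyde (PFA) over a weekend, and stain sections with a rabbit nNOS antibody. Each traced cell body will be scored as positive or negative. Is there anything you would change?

Change the fixation. In genetically labeled long-range inhibitory neurons of mouse hippocampus, about a third of somata stain for nNOS after two days in 4% PFA, against three quarters after brief 1% PFA. Your weekend soak could therefore undercount badly. The size of the gain in rats is unsettled, but start by drop-fixing in 1% PFA for less than 24 hours, with a no-primary section to check background. Follow traced dendrites where visible, since some of those mouse cells stain only there. Base your proportion on the lightly fixed brains.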